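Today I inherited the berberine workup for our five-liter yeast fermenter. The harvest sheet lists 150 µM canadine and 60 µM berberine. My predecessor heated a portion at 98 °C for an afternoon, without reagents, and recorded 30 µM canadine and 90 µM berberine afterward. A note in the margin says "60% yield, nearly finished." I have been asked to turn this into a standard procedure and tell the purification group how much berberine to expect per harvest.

I doubt both halves of that margin note. The 60% comes from 90/150, which includes berberine that was there at harvest. Heating contributed only 30 µM, or 20%.

"Nearly finished" is the costlier claim. Canadine stops registering as soon as it takes the first step of a four-electron oxidation, so its disappearance says little about completion. Of the 120 µM consumed, 90 µM has yet to show up, and it is probably sitting in slowly reacting intermediates. Going from four hours to 36 can roughly quadruple the product formed. An afternoon procedure could throw away most of what heating has to offer.

I will therefore book the block for two days. First I will assay fresh starting values, S0 for canadine and P0 for berberine. Then I will heat capped triplicates with matching air headspace at 98 °C, sampling at 0, 4, 12, 24, 36 and 48 hours. My calibration must reach S0 + P0, about 210 µM. In mass units, that ceiling would be 0.99 × S0 + P0.

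For each time I will tabulate three molar quantities: consumption, 1 − S/S0; net yield, (P − P0)/S0; and the unexplained pool, S0 − S − (P − P0). That pool stays labeled as potential product until berberine flattens or declines. The procedure's endpoint will be the time after which widely spaced samples agree within replicate error, and I will keep going if 48 hours is still higher than 36.

Since the intermediate explanation is unproven, I will check whether late berberine gains outrun canadine losses, and I will watch m/z 338 for dihydro species.

The purification group must wait for my plateau value. Broths can give anywhere from about a third to about 80%, which is too wide a range to borrow from. Moving to a production vessel will need another time course, as will any change in aeration, medium or temperature.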